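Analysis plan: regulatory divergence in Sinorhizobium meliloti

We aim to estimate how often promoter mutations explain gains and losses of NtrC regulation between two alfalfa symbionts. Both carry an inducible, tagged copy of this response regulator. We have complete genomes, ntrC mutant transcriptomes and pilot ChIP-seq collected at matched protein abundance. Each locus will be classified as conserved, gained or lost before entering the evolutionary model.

A response regulator's ChIP signal can depend on its phosphorylated fraction, which can vary about fivefold between identically grown strains. Conserved sites can then go undetected in either symbiont, because low phosphorylation may weaken some peaks while favoring others. Our pilot lists could therefore feed false gains and losses into the model. We will assign labels as follows.

1. We will select a low inducer dose that restores regulation and another about fourfold higher, verifying increased protein by Western blot.
2. For every strain and dose, we will run cold, unboiled extracts on Phos-tag gels beside a heated control. The phosphorylated fraction is shifted/(shifted + unshifted) signal. Multiplying by abundance suggests which strain needs more induction, but will not serve as a normalization.
3. Both strains will undergo replicated ChIP-seq at both doses in parallel, including untagged and uninduced controls. A dose that rescues one strain's sites may raise the other's background.
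4. All calls will require enrichment above four and an irreproducible discovery rate below 0.05. Sites passing in each strain at either dose will be labeled conserved, with each dose also reported separately.
5. We will examine enrichment locus by locus against phosphorylation, treating promoter and non-promoter sites separately and revisiting absences at a relaxed cutoff. Widespread strengthening with dose, or opposite shifts between these classes, may reflect activity. Peak totals will not measure it.
6. Before accepting gains or losses, we will profile a kinase-deficient derivative of the more phosphorylated strain and flag sites that appear or vanish. Remaining candidates will be inspected for missing genes or altered promoters.
7. Claims about regulation will require transcriptome support, since high induction shows only where binding is possible.

Support for this design is narrow and correlational, and findings elsewhere are mixed. We will check its value here by fitting the model with both the pilot and revised labels.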